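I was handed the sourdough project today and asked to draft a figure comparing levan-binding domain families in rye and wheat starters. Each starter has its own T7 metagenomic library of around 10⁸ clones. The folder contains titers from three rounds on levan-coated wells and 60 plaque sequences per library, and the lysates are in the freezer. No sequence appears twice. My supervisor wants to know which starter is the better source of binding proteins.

Before I count families, I need some reason to believe these sequences are binders. With no repeats, I have none. If net enrichment is just 15-fold, as it can be on glycans, a unique clone now stands at 10⁻⁸ × 15³, about 3 × 10⁻⁵. Its chance of appearing is 1−(1−f)^60, roughly 0.2%. I could easily be comparing two samples of background.

How much further must I go? With odds defined as f/(1−f) for fraction f, I need log(target odds / starting odds) / log(E) rounds. A 10% target and a per-round gain E of 10–15 give six or seven. I'll take both libraries to eight.

That E is a borrowed guess with slim support. I'll get my own by putting a known levan binder into insertless phage at 10⁻⁴, 10⁻⁶ and 10⁻⁸, then doing plaque PCR as the rounds proceed.

I also need to check the original input. If it was near 3,000 copies per clone, I can use the frozen lysates. If coverage was poor, I'll begin afresh with overnight binding at 4°C. From then on, I'll bind for two hours at 37°C, do six Tween washes and three plain ones, and elute with competing sugar for an hour at 37°C. My blocker will alternate in two-round stretches between 3% BSA and 5% skim milk. I'll titer a sample of each eluate, amplify what remains, and freeze a portion.

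When band sizes start repeating, I'll sequence those inserts and test the purified domains against levan in a multivalent format. Only confirmed binders go in the figure.

Even then, I can only say what we recovered from each starter. Eight rounds may leave a handful of strong competitors from abundant microbes, so a missing family proves little. For a broader comparison, I'll propose deep sequencing the earlier pools.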